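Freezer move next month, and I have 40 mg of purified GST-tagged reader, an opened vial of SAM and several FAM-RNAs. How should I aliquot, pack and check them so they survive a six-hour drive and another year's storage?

Freeze everything in small aliquots well before the move, transport it on dry ice and store it at −80 °C. The protein and RNAs should last the year. SAM is the weak link, so plan on replacing it for quantitative work.

1. Keep the protein at roughly 1 to 5 mg/mL in a buffer it tolerates, typically 20 mM HEPES pH 7.5, 150 mM NaCl, 10% glycerol and 1 mM DTT or 0.5 mM TCEP. Spin out aggregates and test one freeze and thaw before committing the batch. Snap freeze 50 to 100 µL working aliquots, with the remainder in 0.5 mL portions. If it is already frozen, move it as it is and subdivide at the next thaw.

2. If the SAM is powder, keep it sealed with desiccant, and let it warm before opening. If it is dissolved, make single-use aliquots and keep them acidic, usually in 5 mM sulfuric acid with 10% ethanol, because it degrades faster at neutral pH.

3. Leave dry RNAs dry. Divide dissolved ones into 5 to 10 µL portions, ideally at 100 µM, in RNase-free, low-binding tubes protected from light.

4. Before the move, record the protein concentration, run an SDS gel and measure a binding curve as your baseline.

5. Bury bagged cryoboxes in 5 to 10 kg of dry ice in a thick foam box that can vent. Use gasketed screw-cap tubes, since carbon dioxide can acidify samples. Carry the box outside the passenger compartment and keep the vehicle ventilated.

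6. Have the destination freezer cold beforehand, and split the stocks between two freezers if possible. Leave the tubes at −80 °C for about four days before thawing so trapped carbon dioxide disperses.

Repeat the baseline checks after arrival and before important experiments. A Kd within about twofold is reassuring. If binding has changed, check for protein loss after spinning and run the RNAs on a denaturing gel.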